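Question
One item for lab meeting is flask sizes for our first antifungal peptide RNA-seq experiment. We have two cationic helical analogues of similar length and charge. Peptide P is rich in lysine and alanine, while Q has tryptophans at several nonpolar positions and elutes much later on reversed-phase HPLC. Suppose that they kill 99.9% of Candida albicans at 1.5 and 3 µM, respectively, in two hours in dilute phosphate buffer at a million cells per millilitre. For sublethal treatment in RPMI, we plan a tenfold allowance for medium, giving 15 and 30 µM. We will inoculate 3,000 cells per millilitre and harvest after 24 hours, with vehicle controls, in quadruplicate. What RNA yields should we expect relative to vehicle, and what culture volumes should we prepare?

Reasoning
Both doses are ten times the buffer killing concentration, so equal yields would require RPMI to weaken both peptides similarly, and by more than tenfold. Their compositions give reason to doubt that.

RPMI contains roughly physiological salt, plus calcium and magnesium, which weaken electrostatic binding to the fungal surface. P has little besides charge to hold it there and could easily lose far more than tenfold in potency. Q's tryptophans and late elution indicate stronger hydrophobic partitioning into membranes, which salt screens poorly. Such peptides generally retain more activity in medium, so the buffer ranking may reverse.

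The cells also act as a sink for peptide. The inoculum is about 330 times smaller than in the killing assay, giving about 3,300 times more peptide per cell. That cannot do much for a peptide that barely binds, but it removes protection against one that binds well. Exposure also lasts twelve times longer.

Several things might rescue the Q cultures. Serum binding would, but no serum is specified. Adsorption to the flask could remove some Q, though probably not most of a 30 µM solution. Fungal proteases are unlikely to help quickly with so few cells. Survivors could regrow, but 99.9% killing leaves only three cells per millilitre, and even ten doublings would merely restore the inoculum.

The expectation is therefore that P yields about as much RNA as vehicle, perhaps half to all of it, while Q yields under a few percent and possibly nothing usable. Confidence is fairly high in that direction and low in the exact figures. Vehicle should give on the order of a microgram per millilitre, a rough allowance based on typical Candida growth.

Prepare 25 mL cultures in 125 mL flasks, four per condition. Larger flasks for Q would at best collect regrown survivors. Before committing, run a twofold dilution series of both peptides in RPMI at the real inoculum for 24 hours, and choose doses giving similar mild inhibition, expecting Q to fall well below 30 µM.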